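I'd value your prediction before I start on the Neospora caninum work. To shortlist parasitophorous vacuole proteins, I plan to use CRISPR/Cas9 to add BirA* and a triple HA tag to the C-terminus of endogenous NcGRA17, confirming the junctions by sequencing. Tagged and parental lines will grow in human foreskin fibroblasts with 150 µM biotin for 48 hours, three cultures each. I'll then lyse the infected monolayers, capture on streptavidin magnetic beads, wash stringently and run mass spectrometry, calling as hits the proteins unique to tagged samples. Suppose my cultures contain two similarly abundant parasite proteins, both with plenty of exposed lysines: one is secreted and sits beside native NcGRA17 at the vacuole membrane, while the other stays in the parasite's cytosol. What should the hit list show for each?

Let's trace where the ligase goes. NcGRA17 has an N-terminal signal peptide, so the fusion enters the endoplasmic reticulum as it is made, passes through the dense granules and is secreted into the vacuole. BirA* releases reactive biotinyl-AMP, which labels lysines within roughly 10 nm. Along that route, membranes separate it from the parasite's cytosol, and 48 hours with 150 µM biotin gives it ample opportunity to label its neighbours.

Could a tag of roughly 35 kDa derail secretion? To reverse our prediction, it would have to keep most of the fusion out of the vacuole or strand active ligase in the cytosol. A C-terminal tag leaves the signal peptide intact, the native promoter avoids overexpression, and dense granule proteins generally tolerate such fusions. Even partial retention would mainly add secretory pathway proteins to our list. Serious mistargeting is therefore unlikely, and routine HA and streptavidin staining will confirm the location.

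We might also wonder whether the cytosolic protein could be labelled after lysis or simply stick to the beads. Cold detergent lysis dilutes the ATP and biotin and leaves little opportunity for further labelling. Stringent washing removes most nonspecific binding, and what remains should generally appear in the parental samples too, as will naturally biotinylated carboxylases. Background binding could also cost us the true neighbour under a strict uniqueness rule, but only if it is detected in the parental pulldown, so its intensities are worth keeping.

We should expect the secreted protein beside NcGRA17 to appear as a hit, recovered from tagged cultures and absent from parental ones. The cytosolic protein should stay off the list despite its similar abundance and exposed lysines, because the ligase does not reach it. The hit indicates proximity to NcGRA17, without establishing direct binding.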